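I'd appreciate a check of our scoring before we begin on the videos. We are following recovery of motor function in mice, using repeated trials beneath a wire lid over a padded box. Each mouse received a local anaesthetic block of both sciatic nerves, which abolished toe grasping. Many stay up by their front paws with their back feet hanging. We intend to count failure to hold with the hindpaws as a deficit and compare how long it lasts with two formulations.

Your scoring suits this experiment. Hanging by the forelimbs can be a sign of competence when all the animals can grip, as when agile controls are compared with ataxic mice that cling and pause. Here the sciatic block has removed the ability to grasp, so the hanging feet reflect motor loss.

Have someone unaware of formulation mark at each time point whether the hindpaws can take and keep hold of the wire. Record fall latency alongside this, define recovery as the return of sustained hindpaw grip, and compare recovery times as you intended.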